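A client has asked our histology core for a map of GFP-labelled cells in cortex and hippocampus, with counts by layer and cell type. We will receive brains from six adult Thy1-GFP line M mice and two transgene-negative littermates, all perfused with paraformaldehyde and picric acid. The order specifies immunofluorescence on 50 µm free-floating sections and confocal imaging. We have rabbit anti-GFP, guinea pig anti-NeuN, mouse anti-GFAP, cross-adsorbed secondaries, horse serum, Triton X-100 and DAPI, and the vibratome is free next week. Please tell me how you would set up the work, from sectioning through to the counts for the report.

Line M labels a sparse, variable set of mostly pyramidal neurons, so I expect bright, separable cells, chiefly in layer 5 and hippocampus, including dentate granule cells. Almost all should be NeuN-positive and essentially none GFAP-positive. Large differences between animals would not by themselves suggest a staining failure.

Picric acid fixation might dim native GFP or add background, but anti-GFP should recover the signal, and the identically fixed littermates will show what counts as background. The anti-mouse secondary could bind endogenous IgG, although perfusion removes most of it and residual vascular staining is unlikely to resemble astrocytes. The littermates lack bright GFP, so they cannot reveal its spill into the marker channels, but sequential acquisition should keep that small. Cross-adsorbed secondaries and three distinct hosts make cross-reaction a minor concern.

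Depth matters because GFP can fluoresce throughout a section while antibodies have to diffuse in, so a central neuron could falsely appear NeuN-negative. With Triton and a long free-floating incubation, I am fairly confident that 50 µm will stain through, and neighbouring neurons in each stack will show whether it has. Astrocyte processes wrapping a neuron could mimic double labelling in a projection, but individual optical sections should separate them.

I will go ahead with the routine workflow, cutting 50 µm coronal sections next week and staining every sixth from a random start, with all eight brains processed together. I will block in 5% horse serum with 0.3% Triton, incubate with the three primaries for 48 hours at 4°C, and then apply green, red and far-red secondaries with DAPI. From sequential tiled confocal stacks, I will draw layers using NeuN and DAPI, and count GFP-positive somata whose nuclei first come into focus within the counting depth. The client will receive atlas-aligned maps and each mouse's counts and densities by region, layer and cell type, using morphology to identify neuronal classes.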